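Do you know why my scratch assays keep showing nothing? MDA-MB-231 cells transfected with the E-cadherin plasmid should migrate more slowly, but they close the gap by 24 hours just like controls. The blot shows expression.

My best bet, if this is a transient transfection, is that untransfected cells are closing the gap. A strong band can come from a minority of cells while the rest migrate normally. The other likely problem is timing: MDA-MB-231 cells can close a narrow scratch in under 24 hours, so slower cells may simply have caught up.

One experiment will check both. Photograph the same marked positions at 0, 4, 8 and 12 hours, then fix and stain for E-cadherin. If the wound edge is mostly negative cells, you need to enrich. If most are positive and closure lags early, your endpoint was too late. Look at the location too, because E-cadherin that stays inside the cell won't form junctions. In that case, check the construct and try lower expression. MCF-7 cells make a good positive staining control.

To enrich, sort on a coexpressed fluorescent marker or make a stable pool, treating the empty-vector control identically. Recheck the pool by staining, since drug resistance doesn't guarantee expression.

For the next assay, start with equally confluent monolayers, wash off loose cells, and use 0.5 to 1% serum to limit proliferation. Silicone inserts give more uniform gaps than a pipette tip. Compare the area covered per hour up to the point where controls are about half to two-thirds closed, across three independent experiments.

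If enrichment isn't practical, track individual fluorescent cells at the edge by time-lapse, every 10 to 15 minutes, against marker-only controls. And if a uniformly positive population with good junctions still closes at the normal rate, try a transwell migration or Matrigel invasion assay. E-cadherin can restrain single-cell invasion while still allowing a sheet to move well.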